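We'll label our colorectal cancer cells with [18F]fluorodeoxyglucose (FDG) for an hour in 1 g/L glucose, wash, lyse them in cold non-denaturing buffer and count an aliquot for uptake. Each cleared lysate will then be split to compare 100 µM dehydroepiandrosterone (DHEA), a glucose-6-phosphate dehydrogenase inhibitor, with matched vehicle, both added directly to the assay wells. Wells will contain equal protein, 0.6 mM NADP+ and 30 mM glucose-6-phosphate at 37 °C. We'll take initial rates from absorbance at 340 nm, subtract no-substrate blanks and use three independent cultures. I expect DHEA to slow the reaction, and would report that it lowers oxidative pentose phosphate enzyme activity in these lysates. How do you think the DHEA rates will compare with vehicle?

The unusual feature of this assay is the preceding FDG label, since trapped FDG-6-phosphate will enter the lysate and resembles the enzyme's substrate. At tracer quantities, however, even a generous micromolar carryover would be some 30,000-fold below the added glucose-6-phosphate. Light from radioactive decay is negligible beside the reader's beam, and splitting each lysate gives both arms the same labelling history.

The high substrate concentration deserves more thought, because 30 mM glucose-6-phosphate could overwhelm a competitive inhibitor. DHEA, though, inhibits human glucose-6-phosphate dehydrogenase uncompetitively with respect to both substrates, so saturation favours its binding. With half-maximal inhibition on the order of 10 µM, a dose of 100 µM leaves room for some loss to protein binding. Adding it directly to the wells also means that this reversible inhibitor is not washed away or diluted during lysis.

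The next question is whether absorbance reports NADPH equally well in both arms. DHEA has no appreciable absorbance at 340 nm, and solvent and protein are matched. Its aqueous solubility is limited, but a steady haze would shift the baseline without changing the slope, and substrate-independent drift is what the no-substrate blanks remove. Initial rates limit the effects of NADP+ depletion and product inhibition in the faster vehicle wells.

Other enzymes can also generate NADPH. Downstream 6-phosphogluconate dehydrogenase may add to the signal, but it depends on product from the first reaction and belongs to the same oxidative pathway. Any hexose-6-phosphate dehydrogenase released from the endoplasmic reticulum could leave a less sensitive residual rate, which would reduce the percentage inhibition without reversing it. These contributions would complicate a precise measurement of one enzyme, but the proposed claim concerns oxidative pentose phosphate enzyme activity in lysates and does not extend to flux in living cells. Three independent cultures, each supplying its own paired comparison, are reasonable for the large effect anticipated.

I expect the DHEA wells to show clearly lower initial rates than vehicle, probably by more than half, with some activity remaining. That result would support the statement as worded, and the experiment should go ahead as planned.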